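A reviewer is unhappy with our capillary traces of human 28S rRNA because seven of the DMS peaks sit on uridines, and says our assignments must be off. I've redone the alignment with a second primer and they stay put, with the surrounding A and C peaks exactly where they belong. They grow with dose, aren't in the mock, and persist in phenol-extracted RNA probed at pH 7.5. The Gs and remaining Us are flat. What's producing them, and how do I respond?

My best bet is that these are pseudouridines, which are abundant in human 28S, read as U in a sequencing ladder and may react more readily with DMS. That would explain why only a few Us react, even without protein. The link doesn't always hold and the mechanism is unsettled, so check your sites. The alternative is ordinary Us whose local fold favours N3 deprotonation. Your controls argue strongly against misalignment or high pH.

1. Compare the seven positions with a published human rRNA modification map, checking that the numbering matches your reference. Note how many known pseudouridines in your window stay flat too, as protected ones can.
2. Probe an unmodified transcript of the region alongside cellular rRNA, refolded identically. Peaks confined to the cellular RNA support a modification, whereas shared peaks point to structure.
3. If the sites are unannotated, test RNA unexposed to DMS by CMCT treatment, alkaline reversal and primer extension, beside a control lacking CMCT. Reversal strips adducts from G and U but leaves them on pseudouridine.

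You could then reply: "Two independent primers give identical assignments, with the flanking A and C peaks in register. The seven signals are dose dependent, absent from the mock and retained in deproteinised RNA." Add any match to pseudouridines, presenting the mechanism as a proposal. Call unconfirmed sites possible pseudouridines, naming local environment as the alternative. Include the traces with their ladders, and keep the seven peaks in your profile, marked separately. Build folding restraints from A and C only, and show that your conclusions hold without those seven positions.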